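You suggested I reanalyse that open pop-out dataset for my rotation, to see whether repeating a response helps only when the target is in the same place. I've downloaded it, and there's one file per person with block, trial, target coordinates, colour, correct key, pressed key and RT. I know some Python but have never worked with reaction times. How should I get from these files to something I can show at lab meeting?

Aim first for one plot of RT for repeated versus changed responses, split by whether the target stayed or moved.

1. Load the files into one pandas table with a participant column. Check the RT units and how missed responses are coded.
2. Before removing anything, sort by trial within participant and block, then use groupby and shift(1) to get the previous position, colour, correct key and accuracy. Filtering first would pair trials that weren't consecutive.
3. Label position, response and colour repeats. If the coordinates are jittered, assign them to display positions first.
4. Drop each block's first trial, errors, trials after errors, and RTs below 200 ms or above about 2,000 ms, checking that cutoff against histograms. Note the percentage lost.
5. Calculate each person's mean for the four position and response combinations. Check the counts, ideally 30 or more each, since position repeats may be scarce.
6. Subtract repeated from changed response RT, then compare that benefit between same and different positions using scipy.stats.ttest_rel. This directly tests whether position matters one trial back.
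7. Repeat from the unfiltered table with shift(2) to shift(8), and plot both benefits against lag. Older responses may help at other positions even when the last one doesn't, so check the average different-position benefit over these lags before saying "only". If there is one, see whether it fades with distance.

Show the four means, plus each person's two benefits with group 95% confidence intervals, then the lag plot. One trial back, I'd expect a benefit when the target stays, and little or even a cost when it moves. Keep backup slides with error rates, to check for a speed-accuracy trade-off, and a split by colour repetition, which strongly affects pop-out.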